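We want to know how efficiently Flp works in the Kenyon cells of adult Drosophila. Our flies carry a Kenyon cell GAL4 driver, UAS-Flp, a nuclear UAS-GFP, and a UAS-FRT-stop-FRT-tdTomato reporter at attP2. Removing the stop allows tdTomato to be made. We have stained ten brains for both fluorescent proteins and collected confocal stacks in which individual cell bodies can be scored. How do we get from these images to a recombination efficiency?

Start with how a cell turns red. It must contain GAL4, it must recombine the cassette, and it must then express the reporter. Scoring only green cells takes care of the first condition. Let r be the fraction of those cells that recombine, and e the fraction of recombined cells that make detectable tdTomato. Among G green cells, the expected number of double-positive cells is

D = G × r × e, so r = D / (G × e).

Everything depends on e. When a UAS reporter lies inside an endogenous gene that the cell keeps off, e may approach zero, apparently because the reporter is silenced along with its host. A FlpStop insertion in Gad1 can stay dark in cholinergic neurons, for example. Such an allele needs a prediction for each cell type and a check with a broad driver.

This reporter, however, sits at attP2, a well-characterised permissive landing site. It is reasonable to take e as close to one, which gives

r ≈ D / G.

Count D and G in each brain, divide, and report the mean and spread across the ten brains. The ordinary count answers the question, and no further crosses are needed.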